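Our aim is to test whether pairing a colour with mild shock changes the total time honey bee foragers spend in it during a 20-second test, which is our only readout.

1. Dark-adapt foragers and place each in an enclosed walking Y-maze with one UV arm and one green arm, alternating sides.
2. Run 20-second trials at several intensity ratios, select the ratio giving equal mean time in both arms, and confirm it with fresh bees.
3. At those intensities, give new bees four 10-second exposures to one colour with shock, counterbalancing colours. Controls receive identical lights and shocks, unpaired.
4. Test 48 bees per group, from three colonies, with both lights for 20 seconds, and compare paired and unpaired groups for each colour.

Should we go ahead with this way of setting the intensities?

The calibration measures the same thing as the final test, which is time spent in each colour over 20 seconds in the same maze. That matters because lights balanced for first choice or calculated receptor stimulation would not necessarily hold a bee for equal times. Here, any difference in attraction, walking speed or lingering is already folded into the chosen ratio. So is any light that reflects into the other arm or makes the walls fluoresce.

I considered whether picking the best of several ratios could simply select a lucky result, but confirmation with fresh bees addresses that. Alternating sides keeps a preference for one arm from passing as a preference for its colour. An equal mean could also hide bees that each enter one arm and stay there. That would widen the scatter and make a small effect harder to detect, but it would leave the group mean free to move either way.

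A bee can also spend part of the test in the stem, so time lost from the shocked colour need not appear in the other arm. I would care about that if the claim were specifically about choosing the safe colour. The stated aim is a change in total time in the shocked one, and retreating to the stem is a legitimate way to produce it.

The strongest remaining concern is that trained bees will have seen light and received shocks, whereas the calibration bees were naive and dark-adapted. Adaptation to the training colour or a general change in attraction to light could shift the balance. However, the unpaired bees receive the same lights and shocks, so I expect those shifts in both groups. Comparing paired with unpaired bees within each colour does not require the controls to remain exactly balanced, only to leave room for a difference, and starting near equality is a sensible way to provide it.

I am confident that this calibration suits the question, and I would go ahead as written.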